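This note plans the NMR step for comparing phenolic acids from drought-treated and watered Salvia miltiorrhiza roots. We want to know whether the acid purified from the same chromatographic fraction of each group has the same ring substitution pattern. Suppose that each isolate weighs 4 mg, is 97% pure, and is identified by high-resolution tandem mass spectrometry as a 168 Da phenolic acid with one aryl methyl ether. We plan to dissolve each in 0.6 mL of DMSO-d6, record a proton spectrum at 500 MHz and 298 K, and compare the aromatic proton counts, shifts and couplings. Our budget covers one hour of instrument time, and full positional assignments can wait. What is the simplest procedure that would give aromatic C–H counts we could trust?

A 168 Da phenolic acid with one aryl methyl ether is most plausibly a hydroxymethoxybenzoic acid, C8H8O4. Every such isomer has three aromatic C–H protons, so the count checks the assignment, while shifts and couplings distinguish the substitution patterns.

The first possible complication is that DMSO preserves hydroxyl signals, which could be counted as aromatic and could differ between isolates with water content. For these acids, however, phenolic protons normally appear near or above 9 ppm and carboxyl protons further downfield, or broaden away, whereas ring protons lie at about 6.3–7.8 ppm. A D2O exchange would therefore add little.

Sensitivity is ample, since 4 mg ÷ 168 mg/mmol ÷ 0.6 mL is about 0.04 mol/L. A 3% impurity is unlikely to mimic a whole proton. Ring signals may overlap, as two do in vanillic acid, but their combined area still counts both. The methoxy singlet near 3.8 ppm provides an internal three-proton reference, normally clear of water near 3.3 ppm.

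That reference does differ from the ring protons in relaxation rate. Methyl protons generally recover faster, so rapid pulsing could leave the reference at full strength while understating an isolated aromatic proton. A generous repetition time removes this concern cheaply: 16 scans × 20 seconds is 320 seconds per isolate, leaving most of the hour for setup and shimming.

The planned single proton spectrum of each isolate in DMSO-d6 is sufficient. Acquire 16 scans with a 30° pulse and a 20-second repetition time, phase and baseline-correct as usual, set the methoxy integral to three, and integrate the aromatic region. Three aromatic protons are expected in each isolate, with high confidence, and matching shifts and couplings would strongly support the same substitution pattern.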